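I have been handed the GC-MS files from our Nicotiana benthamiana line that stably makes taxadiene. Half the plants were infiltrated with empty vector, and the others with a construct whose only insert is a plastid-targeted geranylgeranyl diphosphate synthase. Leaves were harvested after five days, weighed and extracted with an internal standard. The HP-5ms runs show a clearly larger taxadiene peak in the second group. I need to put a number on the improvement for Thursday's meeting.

Before I integrate, is there any reason to doubt that this area is taxadiene? There would be if we had overexpressed HMG-CoA reductase, above all the truncated version. In this plant it raises an endogenous compound about 0.1 minute ahead of taxadiene, with the same ions at m/z 272, 257, 122 and 107. I would then want wild-type plants given the booster alone, and traces for 218, 203, 175 and 147, before believing any increase.

Our only insert, though, is geranylgeranyl diphosphate synthase. Nobody has boosted HMGR, so that trigger is missing. The added enzyme makes the synthase's immediate substrate in the same compartment, and a gain of a few times is plausible.

I will do the normal workup. I will confirm the peak against our reference spectrum, integrate 122 with 272 as the qualifier, and divide by internal standard area and leaf mass. Then I will divide the treated mean by the empty-vector mean and give a confidence interval, treating each plant as one replicate. That ratio goes on Thursday's slide.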